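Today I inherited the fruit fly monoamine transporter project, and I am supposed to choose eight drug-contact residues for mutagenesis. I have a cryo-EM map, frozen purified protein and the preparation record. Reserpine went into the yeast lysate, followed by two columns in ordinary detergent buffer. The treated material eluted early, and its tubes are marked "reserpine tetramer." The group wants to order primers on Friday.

I should first dose the purified protein with excess reserpine, at 100 µM for two hours on ice. Despite its irreversible reputation, it may be absent after those columns, and it can bind without a gradient. Otherwise I risk picking contacts from an empty site. Early elution proves neither binding nor a tetramer, so I will look for a captured yeast complex by mass spectrometry. Since evidence is thin and labs disagree, I will compare pocket density with and without redosing before choosing residues.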